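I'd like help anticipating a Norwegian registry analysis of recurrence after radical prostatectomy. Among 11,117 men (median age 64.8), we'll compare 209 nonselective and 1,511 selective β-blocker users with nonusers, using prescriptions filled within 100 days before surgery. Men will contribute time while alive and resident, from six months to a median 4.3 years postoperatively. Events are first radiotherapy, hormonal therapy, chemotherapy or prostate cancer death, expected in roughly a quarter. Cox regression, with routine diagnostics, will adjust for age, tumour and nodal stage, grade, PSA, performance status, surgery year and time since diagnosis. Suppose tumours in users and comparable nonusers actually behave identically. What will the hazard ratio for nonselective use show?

The hazard ratio should be close to 1. About 50 events among 209 nonselective users gives a rough 95% confidence interval of 0.75 to 1.3 around a null estimate, so modest chance departures would be unsurprising.

Users may die of other causes more often, but Cox regression compares event rates among men still under observation, so those deaths do not themselves create apparent protection. Reluctance to treat recurrence in frailer users could lower the ratio, but all these men were fit for major surgery, follow-up is fairly short, and performance status is adjusted for. Any such shift should be small beside the sampling error.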